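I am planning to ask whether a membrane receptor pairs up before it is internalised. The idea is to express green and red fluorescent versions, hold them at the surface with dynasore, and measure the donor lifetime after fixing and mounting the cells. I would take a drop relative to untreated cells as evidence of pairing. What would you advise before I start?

That drop could appear without any pairing. In fixed, mounted MTLn3E cells with eGFP/TagRFP-tagged receptors, dynasore treatment adds green and red light and leaves about a third of the apparent donor lifetime, imitating strong FRET.

Before trusting any drug in your system, process cell-free, untransfected and donor-only wells with it and with vehicle. Compare lifetime and raw brightness in both colours, before fixing and after mounting. Require no extra light and no donor shortening.

For this project, start with dominant-negative dynamin instead and verify that uptake stops.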